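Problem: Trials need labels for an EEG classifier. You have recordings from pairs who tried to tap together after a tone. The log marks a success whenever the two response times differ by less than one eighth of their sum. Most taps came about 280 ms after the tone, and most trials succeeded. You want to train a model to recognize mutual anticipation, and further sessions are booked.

Such logs arise when both players simply react quickly, producing similar times without coordinating. Collect better labels before training. With RT in seconds, use A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise, then require a raw gap under (A1 + A2)/8. Warn players that quick taps make success harder, keeping the formula and breakpoint private. Relabeling old trials cannot change how people played. This remedy has a mixed record across labs and may not suit yours, so confirm that pairs told to coordinate beat pairs told to race.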